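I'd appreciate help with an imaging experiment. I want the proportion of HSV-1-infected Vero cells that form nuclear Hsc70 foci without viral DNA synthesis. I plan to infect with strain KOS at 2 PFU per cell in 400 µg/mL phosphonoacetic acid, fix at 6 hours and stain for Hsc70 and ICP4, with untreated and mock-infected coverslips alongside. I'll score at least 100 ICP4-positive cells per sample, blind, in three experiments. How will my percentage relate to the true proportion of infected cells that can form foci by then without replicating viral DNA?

The detail to check is your ICP4-positive denominator, since a marker that depended on DNA replication would miss infected cells under the drug. ICP4 is an immediate-early protein, though, so it is made from incoming genomes and is readily detected at 6 hours in phosphonoacetic acid. At 400 µg/mL, present from infection onwards, the drug effectively blocks viral DNA synthesis. Roughly 14% of cells will escape infection at 2 PFU per cell, but your scoring excludes them, and the mock coverslips show any background foci. Your percentage should therefore estimate the true proportion well at this dose and time, with sampling error of up to roughly ten percentage points per 100 cells (95% interval).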